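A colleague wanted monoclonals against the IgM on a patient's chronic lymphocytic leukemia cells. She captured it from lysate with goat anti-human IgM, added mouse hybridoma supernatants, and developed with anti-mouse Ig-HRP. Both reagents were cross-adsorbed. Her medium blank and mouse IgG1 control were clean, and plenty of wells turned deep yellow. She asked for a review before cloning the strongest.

Neither negative control contains mouse IgM. Anti-human IgM can bind it despite adsorption on mouse Ig, so those yellow wells may simply be IgM secretors. Before cloning, she should rescreen with protein G-HRP, which ignores IgM, beside her present conjugate. The protein G plates need F(ab')2 capture antibody, because intact goat IgG would bind the detector. Wells that react with both detectors, and only with lysate, are her IgG candidates. Reports of this artifact are sparse, but running irrelevant mouse IgM without lysate will test her own serum.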